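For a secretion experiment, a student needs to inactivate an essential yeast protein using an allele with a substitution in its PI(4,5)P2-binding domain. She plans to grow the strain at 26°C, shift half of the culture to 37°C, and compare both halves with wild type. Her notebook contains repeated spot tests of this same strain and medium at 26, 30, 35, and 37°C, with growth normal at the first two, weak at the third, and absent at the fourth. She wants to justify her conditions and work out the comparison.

Growth of a conditional mutant reflects how much working protein the cell has at a given temperature. That amount depends on how much protein is folded and, for a lipid-binding protein, how much of it is bound to the membrane.

1. As a simple model, write activity as A = N × f × L/(K + L). Here N is the amount of protein, f is the folded fraction, L is the available lipid, and K is the dissociation constant. Growth fails when A falls below what the cell needs.

2. Warming can lower f or raise K, reducing activity. It can also raise PI(4,5)P2, increasing L. If the second effect overtakes the first, activity could recover, which may explain why some pocket mutants fail at 35°C but grow at 37°C. An allele tested only at the extremes therefore needs intermediate measurements.

3. This student already has those measurements, for the same strain on the same medium. Growth declines with warming and is worst at 37°C. There is no recovery to design around.

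4. The restrictive temperature is the one where growth is poorest, so 37°C is correct. Normal growth makes 26°C a suitable permissive temperature. She needs no additional warm condition.

5. She should grow mutant and wild type at 26°C, split each culture, and move one half to a 37°C bath. She then measures secretion per cell over the same interval in all four samples, using independent cultures as replicates.

6. Heat also affects normal secretion, so at each temperature she calculates R = mutant secretion divided by wild-type secretion.

7. Dividing R at 37°C by R at 26°C accounts for any baseline difference between the strains. A value reproducibly below one indicates a secretion defect brought on by the shift.

She can proceed with her two temperatures as planned.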